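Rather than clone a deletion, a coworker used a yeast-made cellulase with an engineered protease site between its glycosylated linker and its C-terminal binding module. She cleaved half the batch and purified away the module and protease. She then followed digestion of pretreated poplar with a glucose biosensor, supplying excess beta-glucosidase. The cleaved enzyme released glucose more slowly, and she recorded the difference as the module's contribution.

Cleavage at that site leaves the linker on the catalytic domain, just as a genetic deletion would. A glycosylated remnant can itself depress performance on biomass, and the sensor cannot distinguish that from loss of the module. Support for this effect is uneven, and some linkers help, so she needs to measure hers.

She should prepare the catalytic core in the same yeast, using either an earlier cleavage site or a stop codon. Either boundary should spare the core's final structural element and a few residues after it, since a flush cut risks destabilization. Melting measurements will show whether all three forms have ample thermal margin.

Single-dose traces should give way to molar titrations spanning a hundredfold or more. At a fixed time, she can interpolate how much of each form produces the same glucose reading, repeating at several readings with uncertainties. The dose ratio core/intact gives the combined value of linker and module, while cleaved/core gives the remnant's effect. If cleaved/core is convincingly greater than one, her first comparison overstated the benefit, and she should report both with core/intact foremost.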